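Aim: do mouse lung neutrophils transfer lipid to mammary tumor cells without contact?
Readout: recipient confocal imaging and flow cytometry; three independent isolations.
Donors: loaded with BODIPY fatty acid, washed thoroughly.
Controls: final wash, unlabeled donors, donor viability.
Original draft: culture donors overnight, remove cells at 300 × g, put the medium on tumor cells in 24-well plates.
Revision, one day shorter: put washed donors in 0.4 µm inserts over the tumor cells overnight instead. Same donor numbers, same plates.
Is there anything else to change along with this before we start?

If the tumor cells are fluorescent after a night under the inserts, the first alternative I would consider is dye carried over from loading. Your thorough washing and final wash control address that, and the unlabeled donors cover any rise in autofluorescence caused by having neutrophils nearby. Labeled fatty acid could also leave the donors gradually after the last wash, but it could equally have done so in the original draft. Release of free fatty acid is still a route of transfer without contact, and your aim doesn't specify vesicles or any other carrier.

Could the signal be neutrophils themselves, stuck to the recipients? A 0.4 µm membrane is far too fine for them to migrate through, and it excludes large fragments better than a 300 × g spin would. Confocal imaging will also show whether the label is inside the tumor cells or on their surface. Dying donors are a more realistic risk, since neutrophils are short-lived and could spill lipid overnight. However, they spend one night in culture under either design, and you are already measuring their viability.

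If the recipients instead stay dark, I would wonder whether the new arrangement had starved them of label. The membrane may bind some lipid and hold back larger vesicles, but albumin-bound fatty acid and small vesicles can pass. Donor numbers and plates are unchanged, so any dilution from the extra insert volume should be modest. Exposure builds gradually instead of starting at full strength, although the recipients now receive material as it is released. Of these differences, the size limit is the one that could remove the signal altogether. Small carriers passing is reassuring only if small carriers hold the label, and you don't yet know that. If the neutrophils release it mainly in large microvesicles or lipid droplets, much of it would survive a 300 × g spin in the supernatant yet stay above a 0.4 µm membrane.

Dark recipients would then look like evidence that contact is needed, when the insert had blocked a route that needs none. Your controls could all look normal, because none tests passage through the membrane. This is a risk rather than a prediction, but it leaves a negative result unable to answer your aim.

So keep the original conditioned-medium arm for all three isolations, running the inserts beside it with matched donor numbers. Culture overnight, spin at 300 × g, confirm microscopically that the donors are gone, and apply the medium without filtering it. Signal by either route, above your controls, would show transfer without contact. Signal from the medium alone would suggest large carriers, though it would not prove them.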